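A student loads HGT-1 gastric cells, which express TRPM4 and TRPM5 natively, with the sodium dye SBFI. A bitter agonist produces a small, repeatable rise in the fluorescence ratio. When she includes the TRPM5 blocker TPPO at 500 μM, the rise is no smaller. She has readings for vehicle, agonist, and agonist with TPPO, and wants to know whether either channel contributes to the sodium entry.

**1. Can she rule out TRPM5?**

No. In these cells, 500 μM TPPO alone raises the signal about as much as 3 mM caffeine does. The two together give roughly double the caffeine response, even though silencing TRPM5 removes most of caffeine's effect. TPPO's own signal can therefore hide inhibition. Its cause is unproven, and other doses or cells may differ. Switching drugs helps little, because nicotine lowers resting sodium, while the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum and washes out incompletely.

**2. What should her primary test be?**

She should knock down each channel separately, with mock and non-targeting controls, and verify by qPCR. A 40–70% transcript reduction can suffice. Every group receives vehicle and agonist, with six wells per condition in at least four independent experiments. She reads every five minutes at 340/380 nm excitation and 500 nm emission, then uses the 30-minute ratios, R:

Response = R(agonist)/R(vehicle) − 1

Fractional inhibition = 1 − response(knockdown)/response(control)

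A reproducible reduction supports involvement. If she keeps a blocker, she must add blocker-only wells, seek a dose that leaves them at baseline, and compare combination minus blocker with agonist minus vehicle. If no dose qualifies, she relies on knockdown. A drug effect that survives knockdown suggests another target.

**3. What should she check before reporting?**

The rise should vanish in sodium-free buffer and be absent with histamine, which uses another pathway. If possible, she should confirm it by elemental mass spectrometry, since a few percent in fluorescence can mean tens of percent in cellular sodium. Any claim about proton secretion needs its own assay, because knockdown reduces secretion much less than it reduces the sodium signal.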